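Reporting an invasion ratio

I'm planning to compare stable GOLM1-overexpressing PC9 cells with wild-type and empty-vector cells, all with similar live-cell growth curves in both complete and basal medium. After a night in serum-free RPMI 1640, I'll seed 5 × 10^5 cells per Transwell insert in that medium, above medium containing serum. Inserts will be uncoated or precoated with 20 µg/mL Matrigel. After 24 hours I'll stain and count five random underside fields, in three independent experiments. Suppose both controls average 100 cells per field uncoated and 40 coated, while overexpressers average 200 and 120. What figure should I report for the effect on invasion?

Your underside counts reflect how many cells are alive, how readily they move through the pores and, on coated inserts, how well they negotiate the matrix. If GOLM1 only increased motility, the doubling on uncoated filters should take the coated count from 40 to about 80. You have 120.

Better survival without serum could also raise the counts, but it would need to be about twofold to explain the uncoated result. Your similar growth curves in basal medium argue against that, and a general survival advantage would largely cancel between coated and uncoated inserts. I also considered whether such dilute Matrigel is a barrier at all. It cuts control passage by 60%, so it is impeding the cells, although I would describe it as a thin coating rather than an intact basement membrane.

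Report a migration-normalized invasion index of 1.5. The coated-to-uncoated ratio is 120/200, or 60%, for overexpressers and 40/100, or 40%, for both controls. Calculate it within each experiment, using empty vector as the main comparator. Alongside it, show the twofold increase in migration and the threefold increase in raw Matrigel counts, making clear that the threefold figure includes the gain in motility.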